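A test misses real events whenever its signal depends on something further happening. Mycobacterial geneticists, for example, ask whether cells can live without a gene by trying to recover a deletion mutant. But that mutant must also arise, compete and survive selection, which may be why a dispensable gene can appear essential.

Pharmacologists ask whether a drug binds inside cells by watching its target's heat stability. The inhibitor GSK′872 binds the purified kinase RIPK3, yet produces no detectable shift in cells, for unknown reasons. In neither field does a blank say which requirement went unmet.

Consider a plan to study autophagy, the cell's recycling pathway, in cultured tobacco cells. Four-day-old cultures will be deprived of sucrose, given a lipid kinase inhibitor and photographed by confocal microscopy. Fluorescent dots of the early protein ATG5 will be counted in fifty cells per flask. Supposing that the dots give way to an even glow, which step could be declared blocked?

Here arrival is being judged by a signal that also takes local concentration. Molecules that arrive at many scattered destinations can vanish into the background. The missing dot, like the missing colony or stability shift, has more than one explanation, and blaming failed recruitment could place the block too early.

In Arabidopsis roots, ATG5 can lose its dots while accumulating in the membrane fraction, possibly on membranes that never expand. In tobacco that is a suspicion to test, so report only that detectable puncta are prevented. Then fractionate identically treated cells and blot for early proteins, with membrane and soluble markers. Separately, measure lipid attachment to the later protein ATG8. Early proteins leaving the pellet at steady totals would support impaired recruitment or retention. Their persistence, with less lipidated ATG8, would point to a block after membrane association.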